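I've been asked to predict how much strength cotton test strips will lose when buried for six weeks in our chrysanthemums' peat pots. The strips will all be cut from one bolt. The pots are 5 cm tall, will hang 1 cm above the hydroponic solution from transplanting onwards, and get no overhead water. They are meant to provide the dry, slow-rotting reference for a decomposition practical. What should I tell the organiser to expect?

Variable cloth is the obvious worry, but a single bolt should take care of it. What bothers me more is relying on a tiny air space for dryness while things grow through it. Parallel wet strands pull together, and water ascends the channels that they enclose. Even a channel of 0.5 mm radius can lift it about 30 mm.

The roots will supply the strands, and they have only 10 mm to bridge. Once connected, peat tends towards a suction of just 0.1 kPa per centimetre above the solution, or 0.6 kPa at the top of these pots. That would drain very little. Predicting uniformly slow decay from dryness would probably understate the loss in some strips.

I'll tell the organiser to expect early drying, possibly below 30% water by volume, followed by roughly 70% or more wherever roots bundle across the gap. Three roots can suffice. I can't promise that every pot will become wet, or put a number on decay. I'll inspect the roots in place, label each pot as unconnected, separate or bundled, and oven-dry samples of each class early and at retrieval. For a dependable dry reference, I'll recommend unplanted pots.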